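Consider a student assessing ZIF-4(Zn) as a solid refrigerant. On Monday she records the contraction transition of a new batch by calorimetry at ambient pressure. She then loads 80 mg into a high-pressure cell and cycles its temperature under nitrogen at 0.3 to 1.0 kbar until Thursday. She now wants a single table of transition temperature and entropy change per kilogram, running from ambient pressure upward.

Data collected under a pore-entering gas describe a solid that the gas may have lastingly changed. Within hours, far below published collapse thresholds, the transition can move tens of kelvin and much of the powder can become inactive, partly as a dense polymorph. Monday's scan therefore cannot start her table. She should rescan the recovered powder widely at ambient pressure and use that result. Quantitative diffraction above and below the transition then gives the active mass fraction, f = 1 − w(dense) − w(untransformed). She should tabulate both ΔS(total) and ΔS(total)/f.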